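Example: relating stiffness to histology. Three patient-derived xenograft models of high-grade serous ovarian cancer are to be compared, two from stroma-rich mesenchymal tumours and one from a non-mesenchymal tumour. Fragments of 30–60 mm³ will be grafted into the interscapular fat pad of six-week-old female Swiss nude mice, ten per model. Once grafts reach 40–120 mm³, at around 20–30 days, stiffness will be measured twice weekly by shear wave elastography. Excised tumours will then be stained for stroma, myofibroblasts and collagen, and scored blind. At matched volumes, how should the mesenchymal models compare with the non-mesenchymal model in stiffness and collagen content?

The comparison depends on whether the grafts keep their stromal character in the mouse. Human fibroblasts in a fragment are progressively replaced by mouse cells, and the interscapular fat pad is a different environment from the ovary or peritoneum, so some drift in structure and gene expression is likely. To erase your contrast, though, the mesenchymal tumours would have to stop recruiting stroma, or the other model would have to start recruiting just as much. That is unlikely, because the carcinoma cells supply much of the signal that attracts and activates fibroblasts, and grafted fragments generally retain their parent's architecture over early passages. Nude mice lack mature T cells but can still build a fibrotic stroma. Your histology will also show directly whether the difference has survived.

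The other consideration is that grafts of 40–120 mm³ are only about 4–6 mm across, so elastography will blend their edges with the surrounding fat and underestimate the stiffer ones. Since you are comparing matched volumes at the same site, this should narrow the gap at the smallest sizes without reversing the order. It matters more for absolute values and for the slope of stiffness against growth than for your ranking.

I would expect both mesenchymal models to be stiffer than the non-mesenchymal model at matched volumes, with a larger stromal fraction, more myofibroblasts and more collagen. The non-mesenchymal grafts should be softer and consist mainly of tumour cells. The separation will probably be clearest in the larger tumours, before substantial necrosis develops, and each tumour's final stiffness reading should correlate positively with its collagen content. The plan is suitable as it stands for comparing these three models.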